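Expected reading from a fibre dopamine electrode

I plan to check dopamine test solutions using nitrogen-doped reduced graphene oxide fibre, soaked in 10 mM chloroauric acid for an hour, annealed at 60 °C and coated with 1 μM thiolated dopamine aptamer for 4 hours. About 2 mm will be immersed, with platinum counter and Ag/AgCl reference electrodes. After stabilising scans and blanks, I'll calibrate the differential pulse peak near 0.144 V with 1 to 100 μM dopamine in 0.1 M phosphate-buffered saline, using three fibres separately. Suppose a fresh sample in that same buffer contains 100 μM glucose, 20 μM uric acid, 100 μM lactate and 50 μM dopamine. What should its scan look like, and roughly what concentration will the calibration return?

The interferent most worth considering is uric acid, because it oxidises readily on carbon, and an aptamer coating won't necessarily exclude it. On graphene-based electrodes near neutral pH, though, its peak usually lies roughly 0.12 to 0.18 V positive of dopamine's, which differential pulse voltammetry can resolve. At 20 μM against 50 μM dopamine, it would need substantial overlap to shift your result much, and its tail should contribute little at 0.144 V. Glucose and lactate should be effectively silent there. Gold can catalyse glucose oxidation, but that is weak in neutral, chloride-rich buffer, especially at 100 μM.

The other concern is a response that flattens at high concentration, as aptamer sites fill or dopamine oxidation products coat the fibre. Your standards bracket 50 μM in the same buffer, so any curvature will be visible and can be fitted. Fouling would matter only if sensitivity drifted appreciably between calibration and sample, which is unlikely to be large over a short run with fresh solutions. Rereading a middle standard afterwards would show it.

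You should see one dominant dopamine peak near 0.144 V, about as tall as that of a 50 μM standard, possibly with a smaller uric acid peak or shoulder at roughly 0.3 V and nothing from glucose or lactate. Read each fibre against its own calibration at the same immersion depth, and expect about 50 μM dopamine, with a rough uncertainty of 10%.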